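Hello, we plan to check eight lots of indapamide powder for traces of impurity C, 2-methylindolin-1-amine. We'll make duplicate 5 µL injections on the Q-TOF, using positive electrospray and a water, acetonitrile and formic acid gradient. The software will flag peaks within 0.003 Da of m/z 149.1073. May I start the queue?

Your search assumes that a sensitive molecule comes through the procedure intact. Harsh steps often do extra chemistry, turning the original into something else. Strongly acidic fixative, meant only to preserve fly tissue, can give false signals in a strand-specific chromosome stain, probably by breaking DNA.

Your vulnerable material is the amine, which may oxidise in the source or in solution. Its expected signal would shrink, and you could clear an impure lot.

Before starting, make [M+H−2H]⁺ at 147.0917 the primary trace, since it can dominate for impurity C. Verify this on your instrument with fresh standard spiked into a sample, and don't demand the weak 149.1073 near the detection limit. Require a retention match too, because protonated 2-methylindol-1-amine, a degradant, has the identical formula.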